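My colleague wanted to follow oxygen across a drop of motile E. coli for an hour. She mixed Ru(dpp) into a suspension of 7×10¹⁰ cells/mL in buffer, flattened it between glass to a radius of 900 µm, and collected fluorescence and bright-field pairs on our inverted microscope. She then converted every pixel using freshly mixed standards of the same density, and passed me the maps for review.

Converting every pixel against mixed standards assumes that cells stay suspended, which fails in a drop this large and dense. Central cells exhaust their oxygen, stop swimming and coat the lower glass. Their scattering dims the dye and mimics oxygen, and her standards contain no such layer.

She should outline the dense core in each bright-field frame, confirm at high magnification that its cells are immotile, and mask it as "inferred anoxic". Her calibration belongs only in the surrounding motile shell, where oxygen should fall to about zero at the mask.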